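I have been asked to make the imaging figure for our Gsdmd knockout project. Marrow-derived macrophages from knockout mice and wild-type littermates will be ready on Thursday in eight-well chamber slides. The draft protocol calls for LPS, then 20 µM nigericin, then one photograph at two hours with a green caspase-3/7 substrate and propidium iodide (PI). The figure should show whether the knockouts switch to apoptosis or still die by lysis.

Since the figure depends on shape, my biggest decision is the trigger. At this dose, nigericin can leave knockouts swollen and apparently necrotic even when caspase-3 and caspase-8 are strongly cleaved. Osmotic imbalance from the ionophore is the likely explanation, though it is unproven. I could end up reporting the opposite of what happened. I will use 5 mM ATP, which should let the knockouts shrink and form apoptotic bodies while the wild types swell.

The green channel would not rescue a single photograph, because pyroptotic cells turn green too. I need to see whether green comes before the membrane fails.

On Thursday I will prime both genotypes with 100 ng/mL LPS for three hours. One hour in, I will add the substrate and 0.1 µg/mL PI. After a baseline frame, I will add ATP and image straight away, then every few minutes. Some chambers will run past two hours to catch secondary necrosis. I also need ATP chambers with NLRP3 inhibited, since ATP causes receptor-driven blebbing. Blebs that subside will not count as death.

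For each cell, I will take PI onset time minus green onset time, using the littermates' range to define simultaneous. Shrinkage and fragmentation with a clearly positive lag will mean apoptosis, even if lysis follows. Swelling with simultaneous signals will mean primary lysis. Anything contradictory goes in an ambiguous column.

Then I will plot positive counts relative to a detergent-permeabilized chamber matched for genotype and density. Green should lead by roughly an hour in knockouts and rise with PI in wild types. Slow substrate entry could make activation look late, so I will keep lysates for caspase-3 and caspase-8 blots.

There is no validated lag cutoff, and other groups' experience with these triggers is mixed. I will run an extra slide with nigericin to see whether the difference holds here.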